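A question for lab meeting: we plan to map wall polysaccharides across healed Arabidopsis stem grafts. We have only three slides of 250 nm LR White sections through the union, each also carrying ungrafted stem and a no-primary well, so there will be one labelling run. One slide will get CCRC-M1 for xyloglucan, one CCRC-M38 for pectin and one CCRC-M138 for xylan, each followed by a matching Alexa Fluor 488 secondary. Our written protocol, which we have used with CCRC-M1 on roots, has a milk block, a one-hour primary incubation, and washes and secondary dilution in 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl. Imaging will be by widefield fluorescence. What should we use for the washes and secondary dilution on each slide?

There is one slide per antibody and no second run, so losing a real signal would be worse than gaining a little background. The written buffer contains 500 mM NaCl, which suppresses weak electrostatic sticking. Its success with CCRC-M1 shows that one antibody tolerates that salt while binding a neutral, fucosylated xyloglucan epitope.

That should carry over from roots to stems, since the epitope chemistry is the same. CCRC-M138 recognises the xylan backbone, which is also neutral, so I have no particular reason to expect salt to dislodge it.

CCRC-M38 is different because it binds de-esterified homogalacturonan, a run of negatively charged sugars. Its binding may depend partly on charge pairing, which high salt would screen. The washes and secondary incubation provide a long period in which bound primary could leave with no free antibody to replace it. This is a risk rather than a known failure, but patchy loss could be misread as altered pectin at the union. Is that possibility enough to justify changing the buffer? A charged epitope does not establish salt-sensitive binding, since shape and hydrogen bonding also hold an antibody in place. Lower salt carries its own risk of nonspecific sticking to acidic or wounded walls, and there is no spare slide on which to weigh the two.

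Chemistry alone cannot settle how a particular antibody behaves, so established practice is the better guide. Washes with 500 mM NaCl are routine for the mouse CCRC series on resin sections, and all three primaries belong to that series. Nothing in our own use of the protocol points to a problem. The ungrafted stem on each slide will also show whether its antibody has bound, because it goes through the same washes as the union.

I would use the written buffer, 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl, for the washes and secondary dilution on all three slides. I would image the no-primary wells at matched exposure and confirm labelling in the ungrafted stem before interpreting any gap at the union. I am confident that this buffer is suitable and that the run can go ahead.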